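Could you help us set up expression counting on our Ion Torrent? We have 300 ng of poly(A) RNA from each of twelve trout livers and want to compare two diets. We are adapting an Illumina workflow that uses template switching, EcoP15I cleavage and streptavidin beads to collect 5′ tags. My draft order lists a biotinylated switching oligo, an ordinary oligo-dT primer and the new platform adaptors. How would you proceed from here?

Change one item first: put 5′ biotin-TEG on the oligo-dT primer too. Labeling only the switching oligo looks right for selecting 5′ ends, but an unmodified primer can give byproducts containing its own sequence, and the modification suppresses them. They arise during library preparation, so changing sequencers will not remove them.

Your beads will also collect poly(A)-end fragments. These should not amplify exponentially, provided your final PCR requires a handle found only on the switching oligo. Preserve that distinction when you add the platform sequences.

1. Order the primer with 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. Order the switching oligo with 5′ biotin-TEG, its unique handle and an EcoP15I site.
2. Reverse-transcribe at least 100 ng of each sample with about 1.2 µM of each oligo, then hydrolyze the RNA.
3. Run about three PCR cycles to make double-stranded cDNA, with biotin-TEG on both primers.
4. Cut with EcoP15I, bind to streptavidin and ligate an instrument-compatible adaptor bearing a degenerate two-base 5′ overhang.
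5. Amplify between adaptor and handle for about twelve cycles. Gel-purify the product corresponding to both adaptors plus roughly 25 bases.
6. Read from the ligated adaptor, so that the opening bases vary.

The evidence for suppression is limited and qualitative. Since your design is new, split one liver's RNA between modified and plain primers. Before filtering, compare the fractions of reads containing the primer sequence in either orientation.

For each gene, calculate 1,000,000 × its tags ÷ all mapped tags, with no length adjustment. Where untranslated regions are poorly annotated, extend gene boundaries over the observed peaks, stopping short of same-strand neighbors. Confirm several diet responses by qRT-PCR, and rely on fold changes more than absolute levels. Inspect key genes for internal EcoP15I sites, which can skew nearby counts roughly threefold.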